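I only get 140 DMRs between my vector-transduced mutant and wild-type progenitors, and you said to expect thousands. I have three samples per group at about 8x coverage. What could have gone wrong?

Low power is my best bet. Three samples per group at 8x can miss most moderate differences, and culture may have shrunk them, so thousands was too optimistic for that design. I'd check these in order:

1. The calling is too strict. Requiring 10x in every sample discards nearly all your CpGs, so count how many were tested. Merge strands and use dmrseq or DSS with smoothing, keeping low-coverage sites and looking for differences of about 10 points.

2. The difference really is smaller in these cells. R878H/+ and Dnmt3b-null progenitors can partly remethylate over two weeks with vector alone, probably because cytokine culture keeps DNMT3A high, while Dnmt3a-null cells barely move. Differentiation can also narrow the gap. Compare with uncultured DNA, and if the gap has shrunk, try a shorter culture and sort matched populations.

3. One sample is mislabelled or poor. Check PCA, conversion and coverage after deduplication. Confirm genotypes from the reads or by PCR, including recombination if the allele is conditional, then relabel or drop any proven culprit.

4. The vector cells received a rescue construct, if you ran one alongside. Look for transgene reads and remake the virus if you find them.

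The quickest test is to average each sample's methylation over an independent set of regions known to lose it in fresh marrow from this mutant. A full gap means a power or calling problem, a narrowed gap suggests culture, one stray sample suggests a mix-up, and no gap makes a rescue construct more likely.

If power is still limiting, use that average as your readout, or add two or three mice per group before buying more depth.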